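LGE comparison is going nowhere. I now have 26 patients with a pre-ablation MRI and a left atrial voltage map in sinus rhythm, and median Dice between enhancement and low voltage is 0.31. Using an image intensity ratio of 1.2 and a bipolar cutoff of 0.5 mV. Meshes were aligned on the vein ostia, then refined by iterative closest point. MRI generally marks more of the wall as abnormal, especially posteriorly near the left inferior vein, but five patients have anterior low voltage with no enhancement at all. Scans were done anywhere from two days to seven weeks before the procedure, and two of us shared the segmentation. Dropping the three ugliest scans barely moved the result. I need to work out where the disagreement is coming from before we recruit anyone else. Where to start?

Start with registration, by plotting voltage against continuous intensity ratio for each patient and comparing by wall segment. Good segmental agreement with poor pointwise agreement suggests misalignment. Check a landmark you didn't fit, such as the appendage base, because closest-point fitting can look excellent while sliding along the wall.

Next, sweep the thresholds. A ratio of 1.2 is permissive, so try up to 1.32 and beyond, against 0.3 to 1.0 mV. Plot Dice against burden too, since small patches score badly with tiny offsets.

Your two regional mismatches probably have different causes. Enhancement near the left inferior vein may include the adjacent descending aortic wall, although real fibrosis also occurs there. Review the source slices and recalculate without that region. In the five anterior cases, check contact, point density and the contour beside the aortic root. Fractionated signals with good contact suggest disease that MRI missed.

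Then both segment the same ten scans blind. Your Dice with each other gives a rough ceiling for agreement with voltage. Scan delay and image quality are lower priorities.

If none of this helps, 0.31 may be the real answer, as published agreement is often modest. Fix the pipeline and recruit with regional burden as the endpoint.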